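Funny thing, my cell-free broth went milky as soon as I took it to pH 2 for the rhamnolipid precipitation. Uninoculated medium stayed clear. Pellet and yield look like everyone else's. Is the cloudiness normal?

Yes, that's normal, and it is just what you want to see. Rhamnolipids have a carboxyl group with a pKa of roughly 5.5, so in neutral broth they are charged and stay dissolved. At pH 2 they lose that charge and separate as fine droplets and particles, which scatter light and turn the broth milky.

Your uninoculated medium staying clear shows that the medium ingredients aren't precipitating by themselves. Some secreted protein and other culture products come down too, so cloudiness isn't a measure of purity or yield, but with a normal pellet and yield there is nothing to fix.

You can carry on with your usual protocol. These are typical conditions if you want to compare:

- Leave the acidified broth at 4 °C overnight so that the fine material has time to aggregate.
- Centrifuge at about 10,000 × g for 20 minutes at 4 °C, and decant promptly because the pellet can be soft or oily. A faint haze in the supernatant is common.
- If you wash the pellet, use cold water adjusted to pH 2, since neutral water can redissolve some product.
- For a cleaner preparation, resuspend it in a little acidified water and extract three times with an equal volume of ethyl acetate. Dry the pooled organic layers over sodium sulfate and evaporate at about 40 °C.

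When you want the product back in water, bring it to about pH 7 with dilute sodium bicarbonate or sodium hydroxide, and the milkiness should largely disappear. Add hydroxide gradually, because strong alkali can hydrolyze the ester bond.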